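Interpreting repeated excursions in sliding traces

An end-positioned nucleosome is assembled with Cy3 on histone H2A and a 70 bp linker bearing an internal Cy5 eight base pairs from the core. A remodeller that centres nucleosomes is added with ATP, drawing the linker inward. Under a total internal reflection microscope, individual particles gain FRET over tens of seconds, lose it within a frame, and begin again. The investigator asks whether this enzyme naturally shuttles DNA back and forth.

A quick report of ATP-driven shuttling could be wrong about both the shuttling and the ATP. Cy5 must pass into the closely wrapped core, and if it impedes that passage, each excursion may be a failed attempt. In addition, an enzyme that merely binds can generate rises about half as large, which reset about as often. Five steps address these problems.

First, and above all, establish whether this nucleosome slides properly. Prepare unlabelled and exit-labelled counterparts with the same linkers, remodel all three identically, and separate them on a native gel. Compare band positions and the fraction shifted, defined as product intensity over total nucleosome intensity. A deficit confined to the entry-labelled sample implicates its dye.

Second, film four samples: nucleosomes by themselves, with remodeller, with remodeller and a non-hydrolysable ATP analogue, and with remodeller and ATP. Because either H2A copy may carry Cy3, analyse one labelling class, omitting blinking and bleaching. Hydrolysis accounts only for peak heights and reset frequencies beyond the control values.

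Third, consider shape. These falls are sudden and recurrent, and if they land at the initial level, slipping is likelier than travel past Cy3.

Fourth, limit the claim. When labelling impairs sliding, describe inward DNA movement with resets that may be abortive and dye-induced. They establish neither intrinsic bidirectionality nor processivity. Lacking controls, acknowledge both possible artefacts.

Fifth, follow productive steps from the exit side. Preserve the long entry linker, as a stub may permit only binding-sized signals.

For further support, replace Cy5 or its attachment and look for linked changes in sliding and resetting. Relocating it outward is inconclusive by itself, since blocked and continuing movement would each reach a similar peak later.

Laboratories disagree about such interference, and the case for it involves one enzyme and one internal site, without proof of a steric mechanism. Readers should test their own constructs. Where sliding is unaffected and resets depend on ATP, reversal or passage beyond Cy3 stays credible.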